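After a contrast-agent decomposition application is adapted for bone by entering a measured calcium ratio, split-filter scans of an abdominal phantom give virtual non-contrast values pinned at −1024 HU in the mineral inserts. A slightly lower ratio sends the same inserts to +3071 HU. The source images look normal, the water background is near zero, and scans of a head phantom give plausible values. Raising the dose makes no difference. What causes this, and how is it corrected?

The decomposition has almost certainly become singular, most likely because the application's iodine-specific beam hardening correction is still adjusting your calcium ratio for object size.

The software removes mineral by projecting each voxel along the entered slope until it meets the soft tissue line, whose slope is close to 1. In simplified form, VNC = H − (L − H)/(R − 1), where L and H are the low and high energy CT numbers and R is the ratio actually applied. Split-filter spectra are poorly separated, so calcium's ratio is already only a little above 1. With these spectra, iodine's ratio tends to fall with size more than calcium's does, so in an abdomen a correction sized for iodine can push R down onto or past the tissue line. Just above that line the result is hugely negative, and just below it is hugely positive, so the values clip at −1024 and +3071 HU. Water survives because L − H is near zero, and the head phantom needs less correction. The error is systematic, so dose cannot help.

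To confirm this, switch off the application's iodine beam hardening correction and reprocess the same data, leaving the normal reconstruction corrections alone. Measure the ratio again in the abdominal phantom, as the slope of low against high energy HU across several inserts. Enter that with the correction still off, or size is counted twice. Recalibrate the concentration scaling, and check that the inserts fall to the value of their mineral-free base material. Repeat for each size range and acquisition technique you will use, since in sequential 80/140 kV scans the ratio can rise with size instead.

If it still saturates, check the fat and soft tissue reference points, since edited or unsuitable values can make their line parallel to the calcium slope. If the correction cannot be disabled, apply the formula to source image ROI means, or use a dedicated calcium application that supports split-filter data.

Even when corrected, a ratio this near 1 greatly amplifies noise and calibration error, so use large ROIs. For quantitative abdominal work, sequential 80/140 kV or dual-source scanning with tin filtration is much more robust.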